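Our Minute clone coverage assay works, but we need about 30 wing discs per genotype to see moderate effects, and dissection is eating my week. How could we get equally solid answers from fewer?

Cut the variation between discs, since reducing the standard deviation by 30% halves the number you need. If you pool sexes, start by sorting larvae before dissection and using one sex, controls included. Minute clones cover much less of the pouch in males, so pooling inflates the spread. Use 4 hour lays and about 40 larvae per vial, and shock all genotypes together in a water bath. Then analyse with batch as a blocking factor.

Check your existing data first. Two clusters among unsexed siblings suggest sex. If coverage tracks clone number, work on induction, and if it tracks pouch size within one sex, tighten staging. If none of this helps, twin spots give an internal reference, though they need a different cross.

You can also save time per disc by fixing and staining inverted carcasses in bulk, then removing discs only at mounting. Share one control across each batch, and keep three independent batches. Taking both discs helps too, but average them per larva because they aren't independent.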